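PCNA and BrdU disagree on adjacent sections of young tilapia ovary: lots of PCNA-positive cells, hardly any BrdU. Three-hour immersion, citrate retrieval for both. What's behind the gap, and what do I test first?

The likeliest cause is that the BrdU isn't being exposed well enough. The antibody needs single-stranded DNA, and citrate heating that works for PCNA doesn't always denature it sufficiently. I'd test that first on spare sections, comparing citrate alone with citrate followed by 2 M HCl for 15 or 30 minutes at 37°C. Neutralize in 0.1 M sodium borate, pH 8.5, for 10 minutes and wash well before blocking. Include gut from the same fish, a known BrdU-positive section if you have one, and a no-primary control. Acid weakens DAPI, so don't be alarmed by a dim counterstain.

If acid brings up the signal, you have your fix. If the known positive works but your fish's gut stays blank, too little BrdU got in, which is the next most likely problem with a short immersion. Inject about 100 µg per gram intraperitoneally and fix three to four hours later. For fish too small to inject, try 3 to 10 mM in aerated, pH-checked water for 12 to 24 hours, starting with a few animals to check tolerance. If even the known positive fails, replace or retitrate the antibody.

If the gut labels well and the ovary still shows little, much of the gap is probably real. BrdU marks only cells that made DNA during those three hours, whereas PCNA is present through much of the cycle and lingers afterward. Fish oocytes can also stain strongly for PCNA while in meiotic prophase, so a young ovary may be full of positive cells that aren't replicating. Look at which cells are stained, and score oogonia, oocytes and somatic cells separately. Phospho-histone H3 gives an independent check on division, though expect far fewer positive cells.

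Even with everything working, PCNA counts should be higher, and I'd use BrdU for the quantitative comparison. Keep fixation to about overnight for new samples. If denaturation remains troublesome, switch to EdU, which needs no acid and allows PCNA staining on the same section.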